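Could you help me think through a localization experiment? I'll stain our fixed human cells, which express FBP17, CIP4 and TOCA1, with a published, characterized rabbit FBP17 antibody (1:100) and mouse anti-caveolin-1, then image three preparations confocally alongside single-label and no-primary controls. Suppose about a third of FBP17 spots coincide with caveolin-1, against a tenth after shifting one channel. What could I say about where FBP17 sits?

Your shifted images put chance coincidence at about a tenth, so the observed overlap is roughly threefold higher. Chance would explain it only if the shift badly underestimated the baseline, for example by moving spots off the cell. A small shift within the same caveolin-rich region makes that unlikely.

I would also consider what else the rabbit antibody binds, since CIP4 and TOCA1 are related membrane-binding proteins and your no-primary control cannot reveal cross-reaction. To overturn the result, though, they would have to supply most of the excess coincident spots. Their presence alone doesn't make that likely with a characterized antibody. Check whether its characterization covers the paralogues or loss of staining after FBP17 depletion, and add a knockdown if it doesn't.

Fixation and permeabilization can extract membrane proteins or change which caveolin pools are accessible. That could alter the exact fraction, but is unlikely to create a threefold excess, and fixing first largely prevents antibody-induced patching. Your single-label controls cover bleed-through.

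You could say that a subset of endogenous FBP17 sits at or near caveolin-1-positive structures, with about a third of spots coinciding, or roughly a quarter after allowing for chance. Most FBP17 spots lie elsewhere. This is consistent with association with caveolae or their clusters, although confocal resolution of roughly 250 nm cannot place FBP17 on an individual caveola or show that it binds caveolin-1.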